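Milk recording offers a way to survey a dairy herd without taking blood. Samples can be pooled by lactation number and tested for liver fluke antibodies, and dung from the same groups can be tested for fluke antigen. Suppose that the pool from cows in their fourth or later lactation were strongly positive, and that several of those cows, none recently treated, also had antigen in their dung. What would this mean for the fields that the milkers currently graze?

Such a result would show that the older group had been exposed and that some members carried live flukes. It would leave open where and when they were infected. Milk antibodies, like those in serum, carry no date, and faecal antigen indicates living parasites however long ago they arrived.

High antibody levels, antigen and eggs can all occur in cows that no longer graze. In some heavily infected, mostly Holstein herds in Denmark, old cows are positive without evident current transmission, probably because flukes acquired as heifers survive for years without treatment. In other breeds, climates or lightly infected herds, this needs checking. Closing the milkers' fields on the strength of the pooled result could leave the real source untouched.

Locating transmission requires individuals that change from negative to positive. Begin by reconstructing where each age group has grazed, including heifer summers and dry periods, and when it has been treated. Before turnout, test cows individually, since a positive pool conceals its negative members. Select untreated negative cows, including some that will graze any dry-cow pasture, and follow negative heifers as well. Use serum for animals that will not be in milk on both dates, so that each pair of results is comparable. Retest about four weeks after housing to allow antibodies to develop.

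Newly positive cows demonstrate adult transmission. They implicate the milkers' fields once dry-period grazing, fresh forage and other exposures have been excluded. If all remain negative, risk was low where they grazed that season, and earlier infection is the likelier reason for the strong pool, although a small group can miss light transmission.

Where heifers convert and cows do not, first try concentrating grazing changes and treatment on the heifers, and continue testing negative cows. Where cows also convert, bring them and their pastures into the control programme.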